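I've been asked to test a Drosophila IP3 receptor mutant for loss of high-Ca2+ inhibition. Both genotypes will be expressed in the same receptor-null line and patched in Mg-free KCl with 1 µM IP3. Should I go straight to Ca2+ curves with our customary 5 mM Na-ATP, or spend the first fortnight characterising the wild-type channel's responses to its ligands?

Differences in membrane background are no concern with a shared host line. Going straight in, however, means borrowing a large dose of a modulator without knowing where it lies on this protein's response curve. Out on the plateau, faults in other kinds of regulation may cease to show.

Human IP3R1 gives me reason to take that seriously. There, 5 mM Mg-free ATP can erase a mutant's inhibition phenotype, and altering IP3 won't restore it. It appears at 100 µM ATP, near the EC50. The fly channel may differ, but I couldn't trust a negative result, and might write off a functional site.

I'll characterise wild type first, starting with its ATP EC50, since the human value may not transfer. Then I'll compare genotypes near that concentration, taking Ca2+ well past 10 µM, to 300 µM or until inhibition is clear. The 5 mM series comes second, with free Ca2+ buffered and measured anew.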